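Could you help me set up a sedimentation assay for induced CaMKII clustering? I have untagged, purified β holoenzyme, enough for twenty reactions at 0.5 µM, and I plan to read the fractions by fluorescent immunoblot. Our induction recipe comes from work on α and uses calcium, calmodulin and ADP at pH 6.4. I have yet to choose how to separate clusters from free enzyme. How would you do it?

People often worry about a tag driving association, but your protein has none. I would look instead at what else you might inherit from a method developed for another target. An input just sufficient for a vigorous responder can leave a weaker one indistinguishable from nothing. Neuroscientists meet this when a dilution of activating vector that labels hippocampal neurons leaves cerebellar Purkinje cells dark, probably because those need more copies to switch on.

Your corresponding choice is centrifugal force. The customary 16,000 × g collects α clusters but leaves β clusters largely in suspension, probably because they are smaller or less dense. Copy it, and you could conclude that induction had failed.

Use 100,000 × g, which is a working condition for β, though not a proven optimum. First pre-clear the stock at that force for 45 min at 4 °C. Induce for five minutes at room temperature, alongside controls at pH 7.4 with EGTA and no calcium, calmodulin or ADP. Spin equal volumes at 100,000 × g for 30 min at 4 °C, and report pellet/(pellet + supernatant) for both. Some free enzyme may sediment, but the controls measure that. If they mostly pellet, recheck the stock and shorten the spin.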